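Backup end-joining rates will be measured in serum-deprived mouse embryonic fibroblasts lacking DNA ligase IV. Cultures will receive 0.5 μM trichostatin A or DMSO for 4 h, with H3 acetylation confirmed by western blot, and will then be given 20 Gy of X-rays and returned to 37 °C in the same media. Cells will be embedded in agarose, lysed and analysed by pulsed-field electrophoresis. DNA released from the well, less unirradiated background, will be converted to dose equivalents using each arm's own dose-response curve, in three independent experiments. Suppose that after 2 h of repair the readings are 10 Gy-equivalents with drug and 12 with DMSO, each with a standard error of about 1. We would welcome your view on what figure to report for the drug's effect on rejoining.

I start from what this assay was built on: cultured mammalian cells whose DNA stays in the well until radiation breaks it. It relies on little spontaneous fragmentation and on a stable relation between breaks and release, which replicating DNA upsets because forks trap fragments. Serum-deprived fibroblasts have few cells in S phase, so they suit it well.

Could trichostatin A take those properties away? A cell cycle shift could change both release and backup end joining, which is more active in G2. But these cells are largely arrested already, and six hours in total allows little redistribution. Any baseline change in release, including one from acetylation itself, is absorbed by each arm's own dose-response curve.

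I also wonder about apoptosis, whose fragments would look like unrepaired breaks. Death caused by the drug alone should largely appear in that arm's unirradiated background, leaving mainly extra death from drug plus radiation. To hide even 2 Gy-equivalents, I would roughly expect several percent of cells to have to fragment their DNA within two hours of irradiation. That is unlikely in fibroblasts, which die slowly after X-rays. It would also raise the drug reading, so it cannot explain the lower value seen.

That leaves the arithmetic. Of the initial 20 Gy-equivalents, 10 were rejoined with drug and 8 with DMSO, or 50% versus 40%. Treating the arms as independent, the difference of 2 has a standard error of about 1.4, giving a 95% interval of roughly −2 to +6 on four degrees of freedom.

I would report 2 ± 1.4 Gy-equivalents more rejoining at 2 h, or 10 ± 7 percentage points (standard errors), and describe it as no statistically detectable effect. The nominal 25% increase is not an established stimulation, although the interval leaves room for one.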